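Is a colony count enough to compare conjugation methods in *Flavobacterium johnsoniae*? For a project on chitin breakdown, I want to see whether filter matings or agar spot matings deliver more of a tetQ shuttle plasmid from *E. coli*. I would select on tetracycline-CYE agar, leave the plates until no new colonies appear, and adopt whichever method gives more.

It is enough once you have shown that the colonies depend on the plasmid. In the related *F. psychrophilum*, on TYES at 18°C, tetracycline selection can let hundreds of recipient colonies through within a week when the donor carries nothing to transfer. Your species and medium lie outside that established case, so consider your counts unverified for now. Otherwise you could choose the method that simply gives more background.

For each method, run a second mating with the same donor minus the plasmid. Plate it at the same density as the real one, with identical donor counterselection, and follow it for at least 7 days.

Growth on those controls calls for a different marker. In *F. psychrophilum*, a gentamicin vector selected at 10 µg/mL largely prevents the problem and gives transconjugants in about 3–4 days, although your recipient's susceptibility would need checking before you copy that.

Add the two control matings to your first run. With both blank after a week, stay with tetracycline, confirm clones by plasmid extraction, and adopt the method with the higher yield per recipient.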